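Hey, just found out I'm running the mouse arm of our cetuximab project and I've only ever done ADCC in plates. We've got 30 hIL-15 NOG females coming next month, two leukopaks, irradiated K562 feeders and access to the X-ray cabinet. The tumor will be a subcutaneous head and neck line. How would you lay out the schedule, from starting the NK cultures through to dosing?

I'd call the first treatment day 0 and work backward, so that a 14-day expansion finishes as tumors reach about 80 to 100 mm³.

1. This month, confirm animal protocol coverage, EGFR expression and mycoplasma status. Freeze both leukopaks in aliquots, trial the expansions, and choose the donor with better growth, CD16 expression and ADCC. Thirty mice won't compare two donors well.
2. By day −21, have the mice acclimatizing. If time allows, use two or three to check tumor take and NK tolerance first.
3. On day −14, start purified NK cells with two feeders per NK cell and 100 to 200 IU/mL IL-2. Feed every two to three days and restimulate on day −7. Check which K562 you have, because parental cells give much less expansion than those with membrane-bound IL-21.
4. Around day −10, depending on the line, implant two to five million tumor cells in the flank in 100 µL of 50% Matrigel.
5. On day −2, wash the NK cells and reseed at about one million per mL without cytokines, allowing spare cells for losses. Highly activated cells from some donors cause marked weight loss within 48 hours, especially in irradiated mice, and a two to four day rest can prevent it. The benefit is less certain for IL-2 cultures, so check in your trial expansions that CD69 falls while viability, CD16 and ADCC hold.
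6. On day −1, randomize by volume into vehicle, cetuximab, NK and combination groups of six or seven. Look for NK viability above 90%, T cells below 1% and no surviving feeders.
7. On day 0, give cetuximab intraperitoneally, then five million NK cells intravenously a few hours later. I'd start around 1 mg/kg twice weekly, since high doses can control sensitive tumors alone and hide the NK contribution.
8. Repeat NK dosing on days 7 and 14 from staggered cultures, rested the same way. The mice supply IL-15, so skip injected cytokines.

I'd leave out mouse irradiation initially, because this strain supports NK cells without it and it adds toxicity. If persistence is poor, try 0.9 Gy about four days before the first transfer.

Weigh daily after infusions, measure tumors blind two or three times weekly against preset endpoints, and bleed weekly for human CD45, CD56, CD16 and CD3. Book an experienced tail vein injector now, as missed injections can ruin groups this small.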